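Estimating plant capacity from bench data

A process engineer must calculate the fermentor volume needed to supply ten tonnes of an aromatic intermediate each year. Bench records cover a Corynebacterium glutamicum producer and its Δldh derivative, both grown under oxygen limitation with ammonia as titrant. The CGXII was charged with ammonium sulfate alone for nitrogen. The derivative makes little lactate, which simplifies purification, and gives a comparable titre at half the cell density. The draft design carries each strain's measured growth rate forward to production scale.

A capacity estimate inherits the medium in which its inputs were measured. Here the medium lacks urea, whose addition can return Δldh growth to about the parental level. Treating slow growth as an unavoidable redox penalty could therefore oversize the plant or select the wrong strain. Urea may replace ammonia that a weak acid producer never receives, or provide CO2 for succinate formation. The cause is unsettled, and support comes from one production background, so bench confirmation is essential.

First, calculate titre divided by dry biomass at one sampling time. Equal titre from half the cells justifies retaining the derivative. Next, culture both strains in replicate with and without 5 g/L filter-sterilised urea, retaining the ammonium sulfate and fixing agitation, aeration and volume. Provide acid to correct early alkalinity. If growth recovers, run both in fed-batch with urea and compare titre, yield and volumetric productivity.

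Use those runs to calculate:

Working volume = annual demand / (titre × recovery fraction × batches per year).

Never multiply the original product per biomass by the restored biomass, because this tends to overstate output. Remeasure succinate and acetate before costing purification, since both may rise.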